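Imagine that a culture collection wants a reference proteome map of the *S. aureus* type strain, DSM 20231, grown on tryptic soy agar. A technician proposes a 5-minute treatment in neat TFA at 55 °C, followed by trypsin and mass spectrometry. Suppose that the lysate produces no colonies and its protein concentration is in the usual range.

**1. What do those two observations establish about coverage?**

They establish nothing about it. Coverage must be judged from peptide identifications.

**2. What would the proposal cost the map?**

Expect only about one peptide identification for every three obtainable by bead-beating.

**3. How should the technician proceed?**

Switch to bead-beating in SDS, urea or deoxycholate. For example, suspend washed cells in buffered 8 M urea and run three 45-second cycles at 6.5 m/s with 0.1 mm silica beads. Centrifuge, digest the supernatant on SP3 beads, and build the map from those peptides.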